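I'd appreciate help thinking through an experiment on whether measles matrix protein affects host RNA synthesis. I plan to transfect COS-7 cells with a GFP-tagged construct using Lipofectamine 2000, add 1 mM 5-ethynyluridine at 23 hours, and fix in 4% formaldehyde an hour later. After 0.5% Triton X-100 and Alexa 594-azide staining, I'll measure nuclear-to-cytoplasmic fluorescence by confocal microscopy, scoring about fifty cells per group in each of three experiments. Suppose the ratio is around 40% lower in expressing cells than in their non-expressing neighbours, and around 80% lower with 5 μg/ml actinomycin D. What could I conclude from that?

Let's start with what the ratio measures. After a one-hour pulse, labelled RNA is mostly nuclear, so the cytoplasm serves largely as a background reference. The actinomycin result shows that the signal depends on transcription.

Could Lipofectamine or GFP cause the drop? The neighbours sat in the same mixture, so we have matched general lipid exposure, along with ethynyluridine, formaldehyde and Triton. Expressing cells probably took up more complexes and do carry an expression burden. However, that would have to remove about half the actinomycin-sensitive signal. We might see this in rounded, very bright cells, but it is unlikely in healthy, moderate expressers at 24 hours.

What about the staining? Copper in the click reaction can dim GFP, so we might score weak expressers as negative. That would tend to shrink the difference, and anti-GFP staining would recover them. GFP itself contributes almost nothing under Alexa 594 excitation, so it should not inflate our cytoplasmic denominator.

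We can conclude that cells expressing the fusion incorporate substantially less label into nuclear RNA, most likely because matrix protein partially inhibits host RNA synthesis. We would report a 40% lower ratio, roughly half the actinomycin effect, and include GFP-only cells of similar brightness to confirm the attribution, expecting them to resemble their neighbours. The result doesn't show that the action is direct or identify the polymerase, since much of this labelling is ribosomal RNA.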